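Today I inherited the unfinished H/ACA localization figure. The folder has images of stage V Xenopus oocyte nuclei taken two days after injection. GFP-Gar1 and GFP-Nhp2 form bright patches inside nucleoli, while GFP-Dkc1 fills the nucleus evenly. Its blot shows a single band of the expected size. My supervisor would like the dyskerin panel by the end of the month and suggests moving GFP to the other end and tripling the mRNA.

The fusion is intact and reaches the nucleus, and its partners show that the injections work. I suspect the cell. These oocytes finished making nucleoli before the mRNA arrived, and their own dyskerin probably sits in long-lived cores, leaving mine nowhere to bind. Tagged Nop10 has the same trouble, while Gar1 and Nhp2 presumably swap in more easily. An even glow therefore does not rule out residence, and tripling the dose would probably just brighten the glow.

Dkc1 does collect in embryonic nucleoli, so I will keep the construct and order a fertilization. I will inject two-cell embryos with 100–500 pg, give siblings Gar1, and image the next day, after gastrulation. At the lowest dose I can see clearly, I will take nucleolar over nucleoplasmic signal, with background removed from each, and look for a value well above one.

I will revisit the tag only if that fails. Slow exchange is an inference from scant evidence, so the legend will call it a possibility, and I will show both stages side by side.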